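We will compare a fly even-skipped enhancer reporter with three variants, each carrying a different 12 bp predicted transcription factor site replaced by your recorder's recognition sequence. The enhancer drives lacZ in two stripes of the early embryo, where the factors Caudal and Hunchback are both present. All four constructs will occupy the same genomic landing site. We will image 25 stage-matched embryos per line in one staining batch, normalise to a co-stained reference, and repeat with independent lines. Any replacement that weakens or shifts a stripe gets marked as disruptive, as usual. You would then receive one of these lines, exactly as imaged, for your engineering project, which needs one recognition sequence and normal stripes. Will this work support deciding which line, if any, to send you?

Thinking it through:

Replacing a site does two things at once, removing the original bases and introducing new ones. We usually read the result as loss of the site, which presumes the replacement is inert. Here the recognition sequence or its junctions could create a site for Caudal or Hunchback, both of which favour AT-rich DNA. A weakened stripe might then reflect added repression, while a normal one might conceal a lost activator replaced by another.

That would matter if we were assigning functions to the predicted sites. Our decision, though, is whether a particular line carrying the recognition sequence makes normal stripes. A disrupted line is unsuitable whatever the cause, and a normal line is suitable even if compensation explains it. Because the line handed over is exactly the one imaged, any accidental binding site has already been included in the test.

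We could also mistake a genomic or staining difference for an effect of the replacement. The common landing site holds position effects constant, while stage matching, one staining batch and the co-stained reference limit the technical variation. Independent lines would expose a stray mutation or faulty integration. Exchanging 12 bp for a sequence of the same length also preserves spacing, and any effect on local structure would appear in the stripes anyway.

The remaining question is whether we could pass a damaged enhancer through lack of sensitivity. If normalised intensity varies by around 20 percent between embryos, 25 per line give a standard error on the difference of about 6 percent. A loss of a fifth should therefore show, especially with the repeat. Positional scatter of about one nucleus averages down to roughly a third of a nucleus for the comparison. The same images would reveal an obviously stronger or additional stripe.

We can be confident that this work supports choosing which line to send, including sending none if all three are disrupted. Nothing in the plan needs changing for that purpose.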